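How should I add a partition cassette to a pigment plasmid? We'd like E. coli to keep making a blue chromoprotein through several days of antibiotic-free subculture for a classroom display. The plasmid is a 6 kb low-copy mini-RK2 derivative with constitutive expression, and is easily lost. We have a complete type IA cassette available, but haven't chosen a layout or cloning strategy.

Best answer. Wherever you insert it, nothing on that backbone will be more than about 3 kb from the insert. That matters whenever an added protein can migrate along DNA, because the genes that it overruns may stop being expressed.

Type IA ParB migrates from parS for several kilobases, enough to reach your replication, resistance and pigment genes. With a simple insertion, your cultures might fade as fast as before, and you would conclude that the cassette was no use.

Give ParB a bounded stretch of DNA. Use your assembly fragments to add one symmetric, high-affinity lac operator before the operon's promoter and another after the operon and parS. Everything else belongs outside that pair. Then clone lacIq into the backbone, even though you have nothing to induce. The operators are insufficient without plentiful LacI, which probably works by physically stopping ParB. This rests on little evidence, so check retention against a matched plasmid lacking the cassette over 40 generations. Use media without IPTG or lactose, including for the display, since induction releases LacI from the operators.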